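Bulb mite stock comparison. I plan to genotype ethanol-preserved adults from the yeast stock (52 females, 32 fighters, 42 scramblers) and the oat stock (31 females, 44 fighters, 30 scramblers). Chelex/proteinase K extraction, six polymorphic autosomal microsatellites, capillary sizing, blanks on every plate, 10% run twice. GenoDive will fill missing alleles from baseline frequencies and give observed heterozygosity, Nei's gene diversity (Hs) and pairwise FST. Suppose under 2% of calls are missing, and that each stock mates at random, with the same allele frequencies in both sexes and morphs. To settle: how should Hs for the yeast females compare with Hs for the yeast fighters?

The two values should be about equal. Hs depends on allele frequencies, and the yeast females and yeast fighters are samples from one randomly mating stock with the same frequencies. The loci are autosomal, so both sexes carry two copies of each.

The groups do differ in size, with 52 females and 32 fighters, and small samples tend to underestimate diversity. Could that make the fighters look less diverse? Without correction, gene diversity is low by a fraction of about 1/(2n), where n is the number of mites. That is 1/104 for the females and 1/64 for the fighters, or roughly 1.0% and 1.6%. If the true diversity were 0.70, the expected estimates would be about 0.693 and 0.689, a gap of only 0.004. GenoDive's Hs includes a sample-size correction, which removes even that. Unequal numbers would matter more for a raw count of alleles, since larger samples pick up more rare ones, but rare alleles contribute very little to Hs. Filling in under 2% of the calls is also too small a change to separate the groups appreciably.

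What the smaller sample does affect is precision. The fighters' estimate will have a standard error about 1.3 times that of the females. With six reasonably polymorphic loci, a chance difference of roughly 0.01 to 0.03 in either direction would be unsurprising, with the exact spread depending on the allele frequencies. There is no need to discard females to even up the numbers.

Hs for the yeast females and yeast fighters should therefore be the same within sampling error. Observed heterozygosity should be close to Hs in each, and their pairwise FST should be near zero, possibly slightly negative.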